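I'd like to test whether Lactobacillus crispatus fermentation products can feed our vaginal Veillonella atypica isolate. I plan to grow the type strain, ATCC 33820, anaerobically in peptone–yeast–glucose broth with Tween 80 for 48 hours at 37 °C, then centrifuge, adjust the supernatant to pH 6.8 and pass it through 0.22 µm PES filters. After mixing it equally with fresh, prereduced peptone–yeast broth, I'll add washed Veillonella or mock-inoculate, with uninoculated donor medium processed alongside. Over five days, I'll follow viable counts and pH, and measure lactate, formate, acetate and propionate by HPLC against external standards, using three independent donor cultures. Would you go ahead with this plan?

What reaches the Veillonella besides lactate? Lactobacillus crispatus can make hydrogen peroxide, which could injure an anaerobe, but that requires oxygen. Anaerobic growth should leave little, and although centrifuging and filtering may admit some air, mixing with prereduced broth should limit the exposure. Acid is the more obvious inhibitor, and adjusting to pH 6.8 converts nearly all the lactic acid to lactate. The base adds salt, but my rough estimate is a few tens of millimolar after mixing, which should be tolerable.

Tween 80 is a surfactant and an oleate source, so it could affect the recipient too. However, it is diluted by half and is also present in the processed, uninoculated medium. PES should bind very little of these small acids, and any filter extractables will appear in that same control. Washing the Veillonella limits carryover of lactate and propionate, while any serious oxygen injury would show in the viable counts.

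I also wonder whether the broth could mimic feeding. Leftover glucose is an unlikely explanation because V. atypica generally does not ferment it. Peptone and yeast extract may support some growth and contribute background acids, but the donor-medium control measures that. Mock inoculation should reveal donor cells passing the filter, as well as acid changes that occur without Veillonella.

Ordinary HPLC will combine D- and L-lactate, which is acceptable because total consumption addresses the question. Broth peaks could overlap the acids, but the mock cultures supply that baseline. Counts may fall once lactate runs out, and following the time course should distinguish this from failure to grow.

I would go ahead as planned, and I am fairly confident that the risk of a misleading result is small. Growth above the medium control, accompanied by falling lactate and rising propionate and acetate, would support feeding on L. crispatus products under these culture conditions.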